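Fucosidase from bovine kidney, sold to clip fucose off sugar chains, can contain traces of an enzyme that removes a different sugar. Overnight, that impurity probably exposes chains to further digestion. Their chromatographic peak disappears, and the analyst records fucose where there was none.

Alpha-1-antitrypsin also depends on its preparation. Blood cells treated with some commercial versions of this protein yield a medium that curbs an inflammatory signal, while other versions do little. A sulfur group freed during manufacture probably makes the difference.

The chemistry differs, but in each case the stated ingredient doesn't fully predict what the product does.

**Exercise**

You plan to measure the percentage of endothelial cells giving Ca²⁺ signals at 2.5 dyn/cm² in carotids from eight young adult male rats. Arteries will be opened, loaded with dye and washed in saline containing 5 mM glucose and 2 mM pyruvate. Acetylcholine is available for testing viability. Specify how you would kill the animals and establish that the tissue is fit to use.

**Solution**

Any injected killing agent is a manufactured mixture that reaches the tissue, and whatever else it does can be mistaken for biology. An order for "sodium pentobarbital" leaves as much unsaid as an order for either protein above.

The consequence here has to be learned as a fact. Pentoject almost abolishes flow-evoked Ca²⁺ signalling, whereas an equal dose of Euthatal does not. Excipients are a possible explanation. The suppression outlasts washing and spares the acetylcholine response, so you would report a percentage near zero from apparently healthy tissue.

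For full marks, choose rising CO₂ at the locally approved fill rate, and confirm death by femoral exsanguination to protect the neck. Test flow without agonist, expecting nearly all cells to respond, and test 100 nM acetylcholine separately.

The two proteins can be screened for a suspected impurity or chemical group, but no such bench test is established here. If a barbiturate is required, compare its flow responses with those after CO₂ in a few animals, and repeat whenever the product changes.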